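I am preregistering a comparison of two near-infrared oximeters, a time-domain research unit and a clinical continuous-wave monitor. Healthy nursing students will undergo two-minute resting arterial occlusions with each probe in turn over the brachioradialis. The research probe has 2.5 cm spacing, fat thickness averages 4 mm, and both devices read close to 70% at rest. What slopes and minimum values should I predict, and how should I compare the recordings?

Give each instrument its own prediction. For the time-domain unit, register about 4 percentage points per minute and a minimum near 70 − 4 × 2 = 62%, assuming a steady decline. A clinical continuous-wave monitor may fall at around 11 points per minute, ending near 48%. That second figure is especially tentative, because evidence is sparse and models differ.

It is tempting to predict that the deeper-sensing unit will fall faster, or that both will track muscle oxygen consumption. However, each reports a value shaped by its own sampling volume and algorithm, even when resting readings agree.

First, pilot both devices on the same marked site, confirming that the finger pulse disappears, and revise the predictions before registering. Next, fit desaturation over the first minute and recovery from release until baseline is crossed. Then align the traces, plot their difference against their mean across the whole test, and look for clipping. If the difference changes with saturation, report the devices separately. This design assesses agreement but cannot establish accuracy.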